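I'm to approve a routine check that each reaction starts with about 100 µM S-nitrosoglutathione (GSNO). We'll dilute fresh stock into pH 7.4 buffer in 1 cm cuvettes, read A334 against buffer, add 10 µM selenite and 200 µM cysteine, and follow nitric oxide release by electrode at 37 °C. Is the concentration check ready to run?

A single wavelength with a plain blank makes me pause, because any other material that registers there is counted as the target. Chloroplasts' own glow gets mistaken for a green protein tag that way.

This mixture may well develop such a signal. After selenite and cysteine destroy GSNO, secondary products raise A334 again, so a late reading could suggest that nearly half remains.

But those products must be present when the light passes through, and our only absorbance reading comes before either reagent goes in. Later colour can't change it. I'll approve the check as written: blank on buffer, read each cuvette, and expect about 0.09.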